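A vaccine researcher might assume that a monkey testing negative by PCR months after exposure was never infected. Yet some such animals carry immune memory of a protein found only in the challenge virus, which probably infected them and was then suppressed. A test of what is happening now can overlook what has finished.

**Exercise**

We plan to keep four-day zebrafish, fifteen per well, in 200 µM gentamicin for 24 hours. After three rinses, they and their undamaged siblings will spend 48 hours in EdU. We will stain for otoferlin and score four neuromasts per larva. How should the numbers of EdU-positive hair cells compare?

**Solution**

Detection starts well after the stimulus does, so a short-lived response could pass unrecorded. DNA replication corresponds to the passing infection, and EdU to the belated PCR. Since proliferation peaks roughly 12 to 21 hours after acute injury, the groups may look alike, falsely suggesting that hair cells return without division.

Unlike infection, replication leaves no memory for this assay to read unless we mark it at the time. On limited evidence, labelling after day-long gentamicin can lose the entire increase, probably because precursors have completed S phase. Instead, combine 500 µM EdU with the gentamicin, give controls EdU alone, and fix both after 48 hours in plain medium.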